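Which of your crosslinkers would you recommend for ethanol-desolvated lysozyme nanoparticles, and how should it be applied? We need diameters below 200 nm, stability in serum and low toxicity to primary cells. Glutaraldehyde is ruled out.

I would use genipin. It forms stable links between amines and is much less cytotoxic than glutaraldehyde, though it reacts slowly and turns particles blue, with red fluorescence that can interfere with assays. The conditions below are starting points.

Dissolve lysozyme at 10 mg/mL in water, adjust to about pH 9 and filter. Add ethanol at 1 mL/min with brisk stirring until the suspension is persistently opalescent, usually around four volumes. Aim for 120 to 160 nm to leave room for swelling and adsorbed serum protein. If the particles are too large, lower the protein concentration or pH, and if few form, raise the pH towards 10.

Once they have formed, add genipin in ethanol, comparing 0.05, 0.1 and 0.2 mg per mg of protein. Stir for 24 hours at room temperature in a capped, dark vial, avoiding Tris and other amines. Quench with 50 mM glycine for an hour, then wash three times, preferably by ultrafiltration after diluting the ethanol, as hard pellets redisperse poorly.

Choose the lowest dose that holds its size and scattering intensity for 24 to 48 hours in your complete medium at 37 °C, measured against a medium blank. Falling intensity suggests dissolution and calls for more crosslinking. Rising size suggests aggregation, which is common because lysozyme is strongly cationic. Coating with albumin, or attaching 5 kDa mPEG-NHS before the glycine quench, usually helps and can also reduce toxicity from the positive charge. Test the final wash alongside the particles on your primary cells to distinguish residual reagent from particle toxicity.

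If colour or fluorescence is unacceptable, use EDC with sulfo-NHS, starting at about 10 and 5 mM for two hours near pH 6. It leaves no linker behind, but keep enough ethanol present to prevent dissolution. DTSSP is the better choice if you want particles that come apart under reducing conditions inside cells. It can enlarge particles if present during desolvation, probably by bridging them, so pellet them first, sonicate into amine-free buffer and then crosslink at 5 mM for an hour at 4 °C. Check protein recovery, as unfixed lysozyme particles may redissolve, in which case add the lowest dose that preserves them during desolvation.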